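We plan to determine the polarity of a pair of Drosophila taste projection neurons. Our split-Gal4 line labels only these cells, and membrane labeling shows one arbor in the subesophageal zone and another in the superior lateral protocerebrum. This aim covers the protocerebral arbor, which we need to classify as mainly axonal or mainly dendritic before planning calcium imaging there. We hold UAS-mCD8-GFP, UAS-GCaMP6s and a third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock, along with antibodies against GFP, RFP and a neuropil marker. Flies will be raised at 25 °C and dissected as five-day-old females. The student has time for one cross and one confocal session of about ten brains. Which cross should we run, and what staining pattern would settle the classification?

The line labels only one pair of cells, and their two arbors lie far apart, so any marker signal in the superior lateral protocerebrum can be assigned to these neurons. A taste projection neuron would be expected to collect input in the subesophageal zone and deliver it higher up, but membrane shape alone cannot establish that.

DenMark and synaptotagmin-eGFP are meant for fly neurons with separable compartments, which is what we appear to have. Overexpression could push either marker into the wrong arbor, but five days at 25 °C is an ordinary regime, and comparing the arbors within each brain should reveal enrichment despite some spillover. DenMark could disturb morphology, though the existing membrane images would make a gross change obvious. Weak split-Gal4 expression worries me little because both tags can be amplified with the antibodies on hand.

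I also wonder whether we need a membrane label to find the arbor. Its position is already known, and mCD8-GFP would be indistinguishable from the synaptotagmin tag, so adding it would spoil the readout. Both polarity markers travel on one chromosome, so a single cross supplies everything. Fly arbors often mix inputs and outputs, but the question is only which role predominates, and ten brains should be enough to see a consistent bias.

I would cross the split-Gal4 line to the UAS-DenMark, UAS-synaptotagmin-eGFP stock, take female progeny lacking any balancers, and stain for GFP, RFP and neuropil. My one precaution is to image both arbors in each brain with the same nonsaturating settings. Bright synaptotagmin puncta on boutons with little DenMark in the protocerebrum, against a DenMark-rich subesophageal arbor, would classify it as mainly axonal, even if a few puncta also appear in the subesophageal zone. Strong protocerebral DenMark with sparse puncta would classify it as mainly dendritic. I expect the axonal result, and I am quite confident this one session will settle the matter well enough to plan the calcium imaging.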